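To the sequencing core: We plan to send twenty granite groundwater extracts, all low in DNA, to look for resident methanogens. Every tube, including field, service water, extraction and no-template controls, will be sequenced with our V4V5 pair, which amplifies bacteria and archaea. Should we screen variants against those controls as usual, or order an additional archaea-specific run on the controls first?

Reply: Seeking methanogens in so little DNA makes me ask whether your screen recognises every kind of contaminant that could reach your results. Archaea do appear in extraction blanks. Mostly bacterial published lists miss them, as do blanks tested with bacteria-specific primers, and they then pass for residents.

That failure needs a screen with narrower vision than the survey. Yours uses one two-domain pair throughout, so any methanogen that it can amplify from groundwater it can also amplify from a blank. There is no coverage gap for another run to close.

Go ahead with the single run and your usual comparison. Methanogen variants that recur in the water and are absent from these controls are probable residents.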